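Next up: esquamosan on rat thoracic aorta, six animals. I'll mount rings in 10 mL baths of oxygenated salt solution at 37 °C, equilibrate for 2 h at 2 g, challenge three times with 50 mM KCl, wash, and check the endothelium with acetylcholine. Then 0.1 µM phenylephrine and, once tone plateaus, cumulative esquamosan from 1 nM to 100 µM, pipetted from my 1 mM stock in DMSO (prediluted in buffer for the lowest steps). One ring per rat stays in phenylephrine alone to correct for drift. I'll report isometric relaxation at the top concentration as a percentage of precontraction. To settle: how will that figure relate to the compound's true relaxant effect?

I'll start with what actually goes into the bath. Reaching 100 µM from a 1 mM stock is only a tenfold dilution, so I need about 1 mL of stock in a 10 mL bath, or 1.1 mL allowing for the added volume. That leaves the ring in roughly 10% DMSO. Even the 10 µM step carries about 1%.

Could the solvent relax the ring by itself? At 0.1% I would expect little effect, and at 0.5% usually a modest one. But 10% is about 1.4 molar, an enormous osmotic and chemical load that depresses smooth muscle contraction and can injure the endothelium. I would expect it to remove a substantial part of the phenylephrine tone, possibly most of it. The added volume also dilutes the phenylephrine and bath calcium by about a tenth, a smaller push in the same direction.

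Does my control account for this? The ring left in phenylephrine alone shows how tone fades with time, but it never sees DMSO. The KCl and acetylcholine checks happen before any solvent arrives. All of them could look perfect while I credit the solvent's effect to esquamosan, and the error would grow with dose, mimicking a convincing concentration-response curve.

So my top-concentration figure will most likely overstate the compound's true relaxant effect, and it could show strong relaxation even if esquamosan is inactive. I can't recover the true value from this design, and subtracting a 10% vehicle response would be unreliable in tissue that compromised. I should make a stock of about 100 mM, if solubility allows, to keep the final DMSO near 0.1%, or at least 20 mM for 0.5%. I should also give a parallel ring from each rat identical cumulative vehicle additions. With the present stock, I would stop at about 1 to 3 µM, again with matched vehicle.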